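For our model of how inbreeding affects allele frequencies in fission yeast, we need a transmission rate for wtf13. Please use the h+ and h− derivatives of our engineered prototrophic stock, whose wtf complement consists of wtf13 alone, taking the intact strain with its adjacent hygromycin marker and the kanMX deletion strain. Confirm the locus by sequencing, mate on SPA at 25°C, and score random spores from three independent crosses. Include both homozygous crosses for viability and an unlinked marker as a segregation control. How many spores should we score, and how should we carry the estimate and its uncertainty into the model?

Random spore analysis counts survivors, which is just what I need for a transmission rate, provided colonies represent meiotic products and the markers report the allele. With no other wtf genes present, there is no second driver or wtf suppressor to confuse the result, although my estimate will belong to this background. Sequencing confirms the locus, and recombination with an adjacent marker should be rare.

Could something else imitate drive? Surviving parental cells would show up as an excess of parental combinations with the unlinked marker, and a substantial marker cost should appear in the homozygous crosses. Diploids or chromosome III disomes can escape killing by carrying both alleles, but they would resist both drugs, so ordinary scoring reveals them. I see little reason to add tetrad dissection.

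The model needs more thought, because a transmission rate ordinarily redistributes a fixed number of gametes, whereas wtf13 gains its advantage by destroying spores. If a fraction d of noncarriers dies, transmission is k = 1/(2 − d), and heterozygotes yield 1 − d/2 of the normal output. Using k with unchanged fertility would credit the driver with spores that were never made. This matters when inbreeding shifts matings towards homozygotes. The conversion assumes that carriers are fully protected, which the homozygous viability comparison should reasonably test.

For precision, 600 spores give a 95% interval of about ±2.4 percentage points if transmission is 90%, and ±4 at worst. Variation between crosses could widen that, and three crosses will measure it only roughly.

I will run the crosses as planned and score 200 spores from each, estimating k from colonies resistant to exactly one drug and reporting the others separately. I will fit a beta-binomial model to the three counts and pass posterior draws of k into the inbreeding model, each with its matching heterozygote output of 1/(2k), so that transmission and spore loss vary together.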